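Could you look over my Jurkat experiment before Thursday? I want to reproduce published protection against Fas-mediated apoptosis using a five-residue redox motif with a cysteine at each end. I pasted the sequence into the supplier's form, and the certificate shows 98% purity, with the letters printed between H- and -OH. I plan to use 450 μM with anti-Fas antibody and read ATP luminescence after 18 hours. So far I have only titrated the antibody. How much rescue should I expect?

The H- and -OH on your certificate mean that both cysteines sit at uncapped ends. With that material at 450 μM, expect little or no rescue, and expect peptide alone to push viability well below untreated cells. The same residues can be protective when acetylated and amidated, so matching the letters does not reproduce the reagent. High purity does not help with that. Here is what I would do.

1. Look in the original methods for Ac- and -NH2, since authors often drop them elsewhere. Order your peptide and its cysteine-to-serine control with both caps, even if Thursday has to slip.

2. Give the capped peptide 30 minutes at 37°C with at least one dithiothreitol per disulfide. Settle the amount by measuring free thiols with Ellman's reagent, allowing for what dithiothreitol itself contributes. Put the same residual reductant in every control.

3. Leave out the antibody at first, and test both versions from about 10 to 600 μM for 18 hours at your usual density in your usual medium. Calculate viability as 100 × (treated − blank)/(untreated − blank), and keep doses giving roughly 90% or better. The harm from free ends is poorly documented, so this plate is how you learn its size and threshold.

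4. If cells die, repeat with catalase. A free amine beside a thiol may encourage metal-catalyzed peroxide production, though that explanation is unproven.

5. Add a tolerated dose together with anti-Fas. Run the serine control to see whether rescue needs thiols, remembering that it can be harmless while the cysteine version is toxic.

6. Pair your ATP reading with a dead-cell stain. Less staining without preserved ATP may mean that death has only been postponed.

Titrate afresh if you change cells or stimulus. Neurons may respond at tens of micromolar, and protection against mitochondrial apoptosis or necroptosis may be modest.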